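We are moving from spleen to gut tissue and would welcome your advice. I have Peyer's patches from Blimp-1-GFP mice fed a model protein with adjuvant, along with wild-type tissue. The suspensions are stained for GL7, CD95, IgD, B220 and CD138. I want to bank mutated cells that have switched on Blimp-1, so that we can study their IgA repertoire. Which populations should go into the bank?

Run a sequencing pilot before banking. In early splenic responses, cells appear to give up GL7 while gaining Blimp-1, so a conventional GL7-high gate misses mutated cells. That evidence is modest and may not transfer to gut.

1. Select B220-positive, IgD-low, CD95-positive cells, leaving GL7 unrestricted.
2. View GL7 against GFP. Define positivity with wild-type germinal center cells, and let CD138 guide the division between dim and bright.
3. Provisionally accept GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells.
4. Set GL7-negative dim cells apart. In spleen they are mostly germline, which is why merely dropping GL7 fails.
5. Index-sort a few cells from all four groups for PCR, adding conventional plasma cells, follicular B cells and GFP-negative germinal center cells.
6. In productive sequences, compute 100 × germline mismatches ÷ bases assessed, at base quality 30 or above.

Bank the GFP-positive fractions in which most cells exceed follicular background. Peyer's patches are chronically stimulated, so even conventional plasma cells may qualify. Mutation will not show that a cell recognizes your protein.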